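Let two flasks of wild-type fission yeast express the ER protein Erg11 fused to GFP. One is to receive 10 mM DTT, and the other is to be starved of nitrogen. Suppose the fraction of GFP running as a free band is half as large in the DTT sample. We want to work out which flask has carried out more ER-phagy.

Write cleavage as C = D × P, where D is the fraction delivered to vacuoles and P is the fraction of that digested. Halving either halves C, so C cannot rank D. Indeed, in fission yeast DTT can give less cleavage yet more membrane-containing autophagosomes, judging from one comparison of unmatched strains and times.

We therefore need D separately. Image and blot the same cultures at 12 and 24 hours, locating vacuoles with Cpy1-mCherry. Lower C with undiminished D points to impaired proteolysis, while both falling means lower delivery. Try ranking the flasks first by D, estimated as vacuolar over total fluorescence.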